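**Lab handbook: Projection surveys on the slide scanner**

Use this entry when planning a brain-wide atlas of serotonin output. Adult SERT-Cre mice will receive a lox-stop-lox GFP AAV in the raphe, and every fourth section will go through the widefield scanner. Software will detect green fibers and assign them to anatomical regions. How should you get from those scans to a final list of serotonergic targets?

1. **Treat each detected region as a candidate.** The vector can express without Cre, and the scanner records GFP from any source. Even when most labeled raphe neurons contain serotonin, some labeled axons lack serotonergic staining, probably in part through this leak.

2. **Double-label sections from every candidate.** Incubate for 48 hours at 4°C in chicken anti-GFP (1:1,000) and goat antibody to the serotonin transporter, SERT (1:5,000). This is the essential step, because checking cell bodies cannot identify a distant fiber.

3. **Move to the confocal.** Collect stacks with a 63×/1.4 objective at one Airy unit, since widefield images can merge separate axons lying above one another.

4. **Follow each fiber through successive planes.** Accept it only if SERT travels with it, because a single overlap may be a crossing.

5. **Inspect neighboring serotonin axons at the same depth.** Weak staining can make a true serotonin fiber look negative.

6. **Edit the software's list.** Record GFP-only fibers separately as unconfirmed, and admit a region to the atlas only when its GFP axons carry the marker.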